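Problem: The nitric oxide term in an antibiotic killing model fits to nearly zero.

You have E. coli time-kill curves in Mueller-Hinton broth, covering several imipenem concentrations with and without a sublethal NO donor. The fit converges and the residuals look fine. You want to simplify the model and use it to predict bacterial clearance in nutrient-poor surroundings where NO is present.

Likely cause: The estimate may hold only for rich broth. There, E. coli seems to preserve enough proton motive force under NO for imipenem to keep working. Deleting the term could greatly overpredict clearance elsewhere, and more broth curves would not expose the error.

Remedy: Collect paired curves from exponential cells grown and treated in broth and in minimal salts containing 0.4% glucose. Hold doses, inoculum and aeration constant, include untreated and donor-only cultures, and make sure imipenem kills well in both. Use sublethal CCCP, starting at 50 µM, with and without drug as a positive control. At about 15 minutes of NO exposure, measure depolarization with 1 µM DiSC3(5), using untreated and depolarized cells from each medium for scale.

For each medium, compute log10(fraction surviving NO plus drug / fraction surviving drug). If protection and depolarization are greater in glucose, fit separate NO terms. If only CCCP protects, examine NO dose, decay and detoxification before removing anything. The mechanism is not firmly established, so log growth rates and validate predictions under your target conditions.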